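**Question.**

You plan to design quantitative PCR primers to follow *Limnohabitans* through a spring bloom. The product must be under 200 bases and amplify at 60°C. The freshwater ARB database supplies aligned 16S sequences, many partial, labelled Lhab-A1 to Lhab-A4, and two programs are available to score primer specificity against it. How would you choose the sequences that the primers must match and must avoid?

**Model answer.** Design and validation could both draw on one definition of the target. Checks built on the same premise pass or fail together, and cannot test that premise. Similarly, two antibody stains can miss a protein demonstrably present in mouse tissue, possibly because it folds in a way that neither can recognise.

Here both programs would accept the database's grouping as truth. Yet Lhab-A2 appears to hold *Polaromonas* relatives as well as real *Limnohabitans*. Primers made to cover the whole tribe could earn two excellent scores and still overcount the genus.

The target list must therefore be established first, since curated alignments and labels can mislead among such close relatives. Export sequences spanning the tribes, and add near-full-length cultured representatives of all neighbouring genera, including *Polaromonas*, *Rhodoferax* and *Curvibacter*. Remove the gaps and realign everything with MAFFT. Compare trees from the old and new alignments, both at full length and trimmed to a common region. Use sequences that consistently join cultured *Limnohabitans* after realignment as targets, put the *Polaromonas*-related part of Lhab-A2 on the exclusion list, and leave Lhab-A4 unresolved.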